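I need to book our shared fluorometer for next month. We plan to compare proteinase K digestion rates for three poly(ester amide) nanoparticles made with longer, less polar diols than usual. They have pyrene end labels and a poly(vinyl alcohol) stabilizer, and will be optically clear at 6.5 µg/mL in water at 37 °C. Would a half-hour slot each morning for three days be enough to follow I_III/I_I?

Turbidity is what most people ask about with particle spectra, but it won't trouble clear samples. Your booking rests on a different assumption, that an indirect signal moves in one known direction between widely spaced visits. A reporter of local polarity makes no such promise. Its starting value depends on where it sits, and it can go out and partly return while nobody is looking. Daily readings could show three similar plateaus, and you would lose the very hours in which your polymers differ.

With the more familiar poly(ester amide)s, the intact ratio is about 0.61, as though pyrene were already in water. Hydrolysis brings it up to 0.67–0.69. With proteinase K it can peak ahead of complete degradation, anywhere from one to ten hours in, and then lose part of the gain. The low start may reflect polar groups or absorbed water, so your less polar materials could behave differently, even in direction.

Book two short slots first. Read each polymer intact, and again after 24 hours in 2 mM NaOH at 37 °C, at the same measuring temperature. That should show which way it responds and by how much. Then reserve a continuous day and night for a pilot with enzyme-free controls, reading every few minutes at first and regularly thereafter. If the ratio climbs from baseline and turns over, compare rates by time to the peak, and make the remaining bookings long enough to pass the slowest one.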